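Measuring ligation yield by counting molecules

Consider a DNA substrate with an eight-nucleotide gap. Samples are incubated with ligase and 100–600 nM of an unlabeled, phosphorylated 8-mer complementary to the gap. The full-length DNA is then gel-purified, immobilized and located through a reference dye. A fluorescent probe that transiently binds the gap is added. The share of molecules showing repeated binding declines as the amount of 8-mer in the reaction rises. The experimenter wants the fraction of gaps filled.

The interpretation depends on what is in solution during imaging. When a free complementary oligo accompanies a short probe, it can shorten binding events even without a toehold, and lost signal no longer measures blocked sites alone. This effect varies among laboratories and should be checked in such mixtures by measuring dwell times with matched and mismatched competitors.

In the present case, purification has removed the free 8-mer. The copies that remain are covalently joined to the substrate and cannot reach a probe bound on another molecule. Each gap is therefore either permanently filled or normally available, and conventional counting is appropriate.

For each sample, calculate f, the fraction of reference spots showing repeated probe binding. Obtain f₀ from untreated substrate purified and imaged in the same way. The filled fraction is 1 − f/f₀. Record for long enough that an open gap would be visited many times, and estimate uncertainty from replicate reactions. One detection threshold serves all samples. Because joining either end retains the 8-mer, this yield includes products that still contain one nick.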